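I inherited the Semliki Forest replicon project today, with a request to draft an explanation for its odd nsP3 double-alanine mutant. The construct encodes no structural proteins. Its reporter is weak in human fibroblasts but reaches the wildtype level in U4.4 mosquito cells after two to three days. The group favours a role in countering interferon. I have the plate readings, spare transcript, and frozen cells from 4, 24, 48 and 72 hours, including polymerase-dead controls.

The interferon idea assumes that the RNA glowing in U4.4 is still mutant, and nothing I have shows that. An error-prone polymerase could restore the original residues, and those copies could outgrow the rest inside each affected cell. I would then be explaining a host difference in requirement that does not exist.

So the frozen cells come first. I will extract RNA, digest template DNA, and sequence an RT-PCR product spanning both codons, including the spare transcript, the fibroblasts and a reaction without reverse transcriptase. I need RNA levels well above the dead control, or I may just be reading leftover input.

For every altered base, I will plot wildtype peak height over total peak height against time. A clean 24-hour trace will not reassure me, since Sanger can overlook a tenth to a fifth of the population.

If that ratio rises, I will record reversion and withdraw the reporter values as fitness estimates. Restoring two codons takes multiple changes, so I would also suspect stray wildtype and repeat from a fresh, verified clone. If the alanines hold, I will check the whole replicon for compensatory changes and compare early kinetics before drafting any mechanism.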